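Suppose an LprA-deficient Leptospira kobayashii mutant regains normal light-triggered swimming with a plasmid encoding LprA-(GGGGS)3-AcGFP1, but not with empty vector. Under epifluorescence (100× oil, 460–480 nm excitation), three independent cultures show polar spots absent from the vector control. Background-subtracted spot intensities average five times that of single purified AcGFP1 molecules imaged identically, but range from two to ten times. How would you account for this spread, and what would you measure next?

The obvious reading is that each polar spot contains a handful of LprA molecules, roughly five fluorescent copies on average, and that the number varies between cells. Their absence from the vector control ties the spots to the fusion, and three cultures show that they are reproducible.

That reading would be in trouble if AcGFP1 disabled LprA, since the spots might then be misplaced, inactive protein. However, the fusion is the only source of LprA in this mutant, and it restores normal light-triggered swimming while the empty vector does not. The tagged protein is doing its job, so interference by the tag is a poor explanation for the spots or their spread.

Variation is expected at such low numbers. If molecules were recruited independently with a mean of five, the standard deviation would be about 2.2, putting most spots between two and ten. Differences in plasmid copy number and the age of the pole could contribute. Measurement adds further scatter through photon noise, focus and bleaching before capture, while incomplete maturation leaves some copies dark. The range therefore need not imply distinct classes of complex.

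I would next record stepwise photobleaching of individual spots in immobilised cells, alongside purified AcGFP1 under the same settings. If brighter spots contain more molecules, they should show proportionally more steps of about the same size. If they show similar step counts but larger steps, the spread is mainly optical. Where early steps overlap, divide the starting intensity by the size of the last clean step. Comparing the resulting counts across cells will help distinguish variable recruitment from a fixed assembly with some dark subunits.

The straightforward reading holds: a functional LprA fusion gathers at the pole in small numbers, averaging about five fluorescent molecules per spot, with the spread most likely reflecting both copy number and measurement noise.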